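What does a positive control actually vouch for? I have been reading about Chlamydia deprived of tryptophan. Leaving it out of the medium stalls growth and induces starvation genes, yet one transcript loses its downstream portion only under harsher starvation. That effect probably has a higher threshold. My note to myself is that clearing a low bar says little about clearing a high one.

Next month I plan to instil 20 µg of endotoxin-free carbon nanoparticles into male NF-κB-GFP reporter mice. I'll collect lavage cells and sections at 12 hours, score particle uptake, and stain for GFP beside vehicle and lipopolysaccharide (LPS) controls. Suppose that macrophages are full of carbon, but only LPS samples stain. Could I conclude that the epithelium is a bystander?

I would be resting a negative on a control that makes detection easy. Wherever a threshold intervenes, "less" can come out as "none". Bright LPS staining would comfort me as the starvation genes comfort the microbiologist, and I could write off an active epithelium. The resemblance is only logical, though. My threshold probably lies in detection, and this dose is the one I care about, so I need another measurement rather than harsher treatment.

So, no. Every cell type can lack GFP staining in a lung inflamed by carbon. Type II cells can induce Cxcl1 and Cxcl5 in those conditions, while particle-laden macrophages show no induction. I'll purify both populations, check the epithelial fraction with pro-surfactant protein C, and run qPCR for those genes plus Tnf, Nfkbia and Nfkbiz. With four independent preparations per group, I'll count reproducible rises in several targets over vehicle as a response, whatever the slides show.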